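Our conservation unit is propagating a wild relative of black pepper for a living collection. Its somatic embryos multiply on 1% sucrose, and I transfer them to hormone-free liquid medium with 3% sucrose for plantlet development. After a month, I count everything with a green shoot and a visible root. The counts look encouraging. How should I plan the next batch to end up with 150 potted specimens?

Counts like yours arise whenever an embryo puts out any root at all, in a flask where water is freely available. Soil demands much more of that root, and the sugar supplied while it forms can decide whether it copes. In cultivated black pepper, sucrose yields weak taproots and roughly half the plantlets die, while 3% glucose yields stout roots and nearly all establish under controlled conditions.

Your species may respond differently, so check before committing scarce embryos.

1. Maintain the stock on its present medium, as 3% glucose may suppress multiplication.
2. Distribute counted embryos of matching stage between conversion media containing either 30 g/L sucrose or 30 g/L glucose, using at least three flasks apiece.
3. At potting, assess how thick and branched each taproot is and whether the plantlet looks glassy.
4. Harden both groups alike, and count survivors after they have adjusted to uncovered conditions.
5. For each flask, divide established plants by starting embryos.

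Adopt the sugar with the better average yield, and divide 150 by that yield to size your batch.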